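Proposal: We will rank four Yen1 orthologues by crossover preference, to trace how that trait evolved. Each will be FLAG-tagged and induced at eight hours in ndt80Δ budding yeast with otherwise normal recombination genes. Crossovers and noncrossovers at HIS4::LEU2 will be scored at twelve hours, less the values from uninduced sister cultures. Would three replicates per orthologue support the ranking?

Review: The number of replicates depends on what each one measures, and these rely on a control that keeps accumulating product throughout the assay. Whenever a treatment can intercept the material feeding such a background, the control overstates what that background contributes to the treated sample. Repetition makes the error more precise without reducing it.

Your arrested cells will continue to make double-strand breaks, and hence noncrossovers. Each orthologue will probably cut some young intermediates that were headed for that fate, so the subtraction will remove noncrossovers that never formed. Even constitutively active Yen1, which resolves accumulated junctions at roughly 1:1, looks crossover-specific under these conditions. Your evolutionary ranking might simply order the enzymes by their appetite for young intermediates.

Please spend the effort first on ending breakage once the junctions have accumulated. Move the constructs into a REC104-FRB anchor-away strain, add 1 µg/mL rapamycin when Zip1 staining shows 80–85% full synapsis, and allow about an hour before inducing. Give every replicate a rapamycin-only arm, in which junctions, crossovers and noncrossovers should all plateau. Calculate each ratio from the gains after induction in the rapamycin-treated, induced culture. Three replicates are then a reasonable start for separating strong bias from little or none, but promise no finer ranking until you have measured the scatter.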